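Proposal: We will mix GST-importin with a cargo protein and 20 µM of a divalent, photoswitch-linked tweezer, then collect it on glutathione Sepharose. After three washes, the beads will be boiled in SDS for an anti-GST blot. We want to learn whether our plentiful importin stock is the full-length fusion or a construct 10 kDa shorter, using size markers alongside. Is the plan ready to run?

Review: A small molecule meets a large surface here, and such surfaces often collect what should stay dissolved. Beads used to hold vesicles, for instance, pick up RNA that is then mistaken for vesicle cargo. Likewise, these tweezers can stick to glutathione Sepharose and conceal real inhibition, which is why inhibitors are better compared by anisotropy in solution.

For that to mislead, however, the conclusion must depend on how much compound stays free or how much cargo comes down. Yours depends on where the importin band runs. The beads may well turn yellow, but adsorbed tweezer cannot change the length of a polypeptide. Run it as written, and read the construct's size against the markers.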